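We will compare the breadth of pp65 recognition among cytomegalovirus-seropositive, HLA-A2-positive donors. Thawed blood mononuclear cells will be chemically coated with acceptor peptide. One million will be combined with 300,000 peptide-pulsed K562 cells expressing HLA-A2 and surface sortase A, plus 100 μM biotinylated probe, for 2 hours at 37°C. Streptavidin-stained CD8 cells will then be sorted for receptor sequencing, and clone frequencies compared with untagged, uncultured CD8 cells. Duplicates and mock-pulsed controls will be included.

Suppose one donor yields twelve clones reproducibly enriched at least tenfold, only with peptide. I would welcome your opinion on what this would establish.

I'll trace the biotin first. Sortase on the K562 surface takes up the probe and transfers it to acceptor peptide on a touching cell. Could it end up on bystanders? Random contacts will give some background, and receptors recognizing K562 antigens could be labelled too. But the latter should appear with mock pulsing, while random neighbours should roughly mirror the starting repertoire. To fool me, bystander labelling would have to favour the same clones tenfold in both duplicates, only with peptide. That seems unlikely.

Next I follow the cells through sorting and sequencing. Two hours is too short for proliferation, and any selective loss from coating or culture should also affect the mock sample. Neither readily explains these twelve.

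What gets left behind matters more for the word breadth. Rare or weakly binding clones may be missed, and a clone already above 10% of CD8 cells cannot enrich tenfold, so I would inspect dominant clones separately against mock. Cells recognizing unpulsed epitopes, or using the donor's other HLA molecules, are not surveyed. These omissions lower the count without undermining the positives.

I would take this as good evidence that the donor has at least twelve CD8 clonotypes recognizing the pulsed pp65 material presented by HLA-A2. That is a minimum estimate of clonal breadth, comparable between donors at similar CD8 input and sequencing depth. All twelve could recognize one epitope, and expressing an individual receptor would provide definitive confirmation of its specificity.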